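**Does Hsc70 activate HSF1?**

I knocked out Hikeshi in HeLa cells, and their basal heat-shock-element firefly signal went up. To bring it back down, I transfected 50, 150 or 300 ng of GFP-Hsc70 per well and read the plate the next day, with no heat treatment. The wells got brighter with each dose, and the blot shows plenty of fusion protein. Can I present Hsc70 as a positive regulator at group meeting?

**Best answer:** Calling it an activator would equate extra light with extra transcription. Without Hikeshi, even abundant Hsc70 stays mostly cytoplasmic. It largely misses nuclear HSF1 but can reach firefly luciferase, a client whose active life it may extend. That explanation is plausible, though untested.

Repeat the titration with a classical nuclear localization signal on Hsc70, so importin-α/β carries it in. Run your current construct and an export-tagged version alongside, and image all three. Expect only the nuclear version to dim the wells, and call that repression if HSPA1A and DNAJB1 transcripts also fall.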